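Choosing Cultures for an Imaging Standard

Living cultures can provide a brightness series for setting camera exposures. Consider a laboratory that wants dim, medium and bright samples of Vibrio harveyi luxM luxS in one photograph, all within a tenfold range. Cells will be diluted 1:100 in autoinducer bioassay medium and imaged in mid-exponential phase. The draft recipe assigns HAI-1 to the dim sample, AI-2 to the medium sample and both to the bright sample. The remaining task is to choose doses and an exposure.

The exposure depends on the true brightness range, and this recipe would span about a thousandfold. HAI-1 alone yields roughly 0.1% of the AI-2 light in young cultures, because the unoccupied receptors continue phosphorylating the shared relay and hold LuxR down. The dim sample would probably photograph as black.

Build every level on AI-2 instead. Cross 0, 0.1, 0.25, 1, 5 and 25 µM AI-2 with the same doses of D-HAI-1, and divide blank-corrected light by optical density. Try 0.1 µM AI-2 for the dim sample. Add 0.1 µM HAI-1 to it for the medium sample, which should be about twice as bright. Choose a brighter combination within the tenfold limit, remembering that AI-2 plateaus above about 5 µM. Then set the exposure so that this sample stays below detector saturation.

Do not choose doses from overnight plates. The strain still makes CAI-1, which accumulates late and may help HAI-1 wells glow. Because findings vary among laboratories, verify the series at the actual imaging time.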